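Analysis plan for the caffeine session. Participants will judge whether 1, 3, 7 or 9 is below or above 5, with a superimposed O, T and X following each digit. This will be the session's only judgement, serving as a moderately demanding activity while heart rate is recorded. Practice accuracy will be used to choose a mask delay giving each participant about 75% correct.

We will calibrate on accuracy pooled across digits. This mask hides 1 and 7 better than 3 and 9, which matters when a judgement grouping those digits is compared with one splitting them, or when accuracy supports a claim about awareness. Such comparisons call for modelling each digit's visibility.

Here, a single judgement serves only to provide a set level of difficulty, so there is no task gap to interpret. We will run an ordinary staircase targeting 75% correct, with the digits equally frequent, and use each participant's resulting delay throughout the recording.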